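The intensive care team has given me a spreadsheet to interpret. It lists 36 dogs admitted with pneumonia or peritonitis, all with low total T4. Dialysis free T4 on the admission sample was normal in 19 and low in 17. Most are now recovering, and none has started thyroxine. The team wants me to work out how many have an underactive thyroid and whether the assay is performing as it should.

The usual move is to expect over 80% normal and blame the excess lows on hypothyroidism or a faulty assay. That benchmark is inflated by sick dogs with normal total T4, and I have none. For euthyroid dogs with low total T4, I should allow for 41% to 97% normal. Our 53% could occur without a single hypothyroid dog.

I therefore can't count cases yet. I'll arrange thyroid panels after recovery, two to four weeks after discharge, and call dogs euthyroid if their results normalise. Among those, I'll calculate the proportion with normal admission free T4 and its exact binomial interval. Dogs that remain ill may need longer.

To judge the assay, I'll request our laboratory's figures for similarly ill euthyroid dogs with low total T4, on the same kit and reference interval. That check matters because the range rests on thin, conflicting evidence and may not apply here.

I'll also mark shortfalls as borderline if they are smaller than the lower reference limit times the coefficient of variation near it.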